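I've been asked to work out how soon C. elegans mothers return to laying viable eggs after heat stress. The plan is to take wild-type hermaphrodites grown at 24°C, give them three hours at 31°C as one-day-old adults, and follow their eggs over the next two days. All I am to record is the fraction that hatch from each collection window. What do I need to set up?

The 24°C makes me pause. Worms raised that warm hardly ever form large stress granules in the gonad core after this shock, and if I were scoring those I would start again with larvae hatched at 20°C. But I'm only counting hatched eggs, and embryo viability still recovers after heat shock in animals raised at 24°C. The cultures suit the job.

First, I'll synchronize the worms with a short egg lay and keep them well fed, so that age and hunger don't muddy the comparison.

Second, I'll divide the one-day-old adults at random between two sets of sealed, seeded plates. One set goes into the 31°C bath for three hours, while the other stays at 24°C.

Third, I'll put each mother on her own coded plate at 24°C and move her to a fresh one at 4, 8, 24, 32 and 48 hours. Controls get the same transfers, which lets me separate the effect of heat from that of maternal age.

Fourth, I'll count the eggs and any larvae as soon as each mother leaves a plate. A day later I'll count the eggs that remain unhatched.

Fifth, I'll calculate viability as total progeny minus unhatched eggs, divided by total progeny. A window with nothing laid gets no viability value, since entering zero would confuse a pause in laying with embryo death. I'll also log any mothers that die or go missing.

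Finally, I'll repeat this with independent batches and plot viability against time for both groups, looking for the window in which the heated mothers approach the controls.

I'm keeping the worms at 24°C and setting up the egg lay.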